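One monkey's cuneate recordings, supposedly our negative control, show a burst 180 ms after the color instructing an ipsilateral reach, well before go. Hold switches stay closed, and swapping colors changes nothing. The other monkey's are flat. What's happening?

That monkey is probably tensing or shifting the instructed arm, and the cuneate is faithfully reporting it. Hold switches, and even tight video thresholds, miss tiny movements and changes in force, which still drive skin and muscle afferents, and 180 ms is enough time for a small cue-triggered contraction. Assuming the burst follows the instruction after the swap, color itself is ruled out. The other monkey may simply wait more quietly.

I'd consider these causes in order.

1. Covert movement is producing real sensory input. Record EMG from forearm, upper arm, shoulder and neck, plus force on the hold pad if possible. Peripheral activity that slightly leads the burst and covaries with it across trials supports this. The fix is to make reward depend on steady force and quiet EMG. Recheck afterward, since movements below any threshold can still differ by instruction.

2. The recording sites differ. Remap receptive fields in both animals, since a site with shoulder or neck input, including external cuneate, will see postural adjustments that a digit site misses. Face responses would suggest neighboring trigeminal nucleus. Compare only matched sites.

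3. The burst is muscle pickup or electrode motion. Look for simultaneous events across channels and abnormal waveforms in the raw signal, then see whether it survives local rereferencing and restriction to well-isolated units.

4. Descending input is driving it. Sensorimotor cortex projects to the cuneate, so instruction-related modulation is plausible, but I'd only argue for it after the other checks. Quiet surface EMG can miss deep muscles and fusimotor effects on spindles.

Today, inspect the raw traces and split existing trials by burst size. Faster reactions after larger bursts would fit early preparation, though they won't separate central from peripheral sources. Then run one session with EMG and close video of both hands in both monkeys. Average rectified EMG on the cue, because small contractions disappear in single trials.

In each monkey's accepted trials, decode the instruction from cue and delay motion, measured against a baseline before the cue. Use cross-validated linear discriminant analysis and compare with shuffled labels. Above-chance decoding only in the bursting monkey supports movement without proving it, while chance decoding from video leaves isometric tensing open.

For now, don't treat the cuneate as a negative control. Repeat your main analysis on the quietest trials and in the flat monkey, since feedback could also contribute to delay activity in your other recordings. Even quiet trials can carry the bias, so rest planning claims on the flat monkey, provided its motion and EMG don't predict the instruction.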